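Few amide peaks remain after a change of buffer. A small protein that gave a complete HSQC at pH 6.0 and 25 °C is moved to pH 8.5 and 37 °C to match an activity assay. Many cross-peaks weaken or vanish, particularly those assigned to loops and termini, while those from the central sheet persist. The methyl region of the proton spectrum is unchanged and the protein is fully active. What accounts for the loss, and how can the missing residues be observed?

The missing amide protons are exchanging rapidly with water. Exchange is base catalyzed, so 2.5 pH units speeds it up about 300-fold, and the warming adds another factor of three or so. Exposed amides that exchanged about once per second now do so around a thousand times per second and broaden away, while hydrogen bonds protect those in the sheet. The unchanged methyl region and full activity show that the fold is intact.

The best approach depends on whether the assay conditions are essential:

1. If they are negotiable, work at pH 6.5 to 7.0 and 25 °C, which should restore most peaks, and check the activity there. Matching 13C HSQC spectra under both conditions would support applying the results to pH 8.5.

2. If only the pH is fixed, cool to 5 to 10 °C, which slows exchange roughly 10- to 30-fold. Use a fast HSQC or water flip-back sequence and avoid presaturation, which transfers saturation to the amides. Weak peaks should improve, although the most exposed may remain invisible.

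3. If both are fixed, use 13C/15N protein and observe nuclei that do not exchange. A 13C-detected CON gives about one peak per residue, including prolines. Choose a version starting from alpha protons or carbon, and aim for 0.5 to 1 mM on a cold probe suited to carbon detection. HACAN-type experiments provide sequential links with proton detection.

4. If the aim is simply to follow binding, a 13C HSQC of the methyl or alpha region is more sensitive and works wherever the loops have resolved signals.

To confirm the cause, return an aliquot to pH 6.0 and 25 °C, where the peaks should reappear. Recording spectra in half-unit pH steps along the way also transfers the assignments, and CLEANEX-PM at an intermediate pH identifies the rapidly exchanging amides. Set the pH at the measurement temperature, since Tris shifts by about 0.03 units per degree.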